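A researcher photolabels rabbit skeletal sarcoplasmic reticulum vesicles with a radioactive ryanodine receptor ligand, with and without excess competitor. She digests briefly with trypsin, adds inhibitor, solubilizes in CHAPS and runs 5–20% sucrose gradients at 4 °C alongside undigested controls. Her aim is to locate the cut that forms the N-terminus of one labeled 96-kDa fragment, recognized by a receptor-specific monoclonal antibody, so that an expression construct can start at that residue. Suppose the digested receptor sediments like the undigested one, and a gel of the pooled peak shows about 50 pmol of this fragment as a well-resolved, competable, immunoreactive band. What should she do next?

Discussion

The unknown is a single residue, the first of the 96-kDa fragment. Edman degradation reads that directly, so the question is whether this band is suitable material for it.

Start with what else the vesicles contain. Skeletal sarcoplasmic reticulum is rich in the roughly 110-kDa calcium pump and commonly carries glycogen phosphorylase, at 97 kDa. In a gel of whole vesicles, either could lie under or near the labeled band, invisible to both antibody and autoradiography. Here, however, the nicked receptor still sediments as a tetramer of over two million daltons, far ahead of solubilized pump or free phosphorylase. Trypsin also readily cuts the pump roughly in half. A well-resolved band from that peak is therefore unlikely to be dominated by either protein.

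Next consider the receptor's other fragments, which travel with the complex. One could happen to share this mobility, but nothing observed suggests so, and sequencing would itself reveal a mixture as two residues per cycle. Because the rabbit receptor's sequence is known, ten or so clean cycles will establish both identity and position. Further purification beforehand would mainly lose material.

Then check the chemistry and the amount. A proteolytic cut leaves a free amino group, so any block on the intact receptor's N-terminus is irrelevant. The photolabel would probably obscure one cycle at most, even if it sat near the cut. Sequencers work with a few picomoles, so 50 pmol leaves room for ordinary transfer and coupling losses. Trypsin can carry some chymotryptic activity, but the read locates the actual cut whichever activity made it, although a preceding lysine or arginine is expected.

She should transfer the fragment from the pooled peak to PVDF, stain and excise the band, and submit it for ten to fifteen cycles of N-terminal sequencing. Matching that read to the rabbit skeletal receptor sequence is very likely to give an unambiguous cleavage site, and the construct should start at the first residue read.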